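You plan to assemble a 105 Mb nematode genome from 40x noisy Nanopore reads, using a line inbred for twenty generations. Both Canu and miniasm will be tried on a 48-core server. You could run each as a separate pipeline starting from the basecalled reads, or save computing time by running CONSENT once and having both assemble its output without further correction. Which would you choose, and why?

Heterozygosity often spoils nematode assemblies, but prolonged inbreeding should have removed most of it, and it would burden both options. The real difference is that the second treats corrected data as interchangeable between programs. Each preparation method leaves its own kinds of error, and each consumer has its own tolerance, so input that serves one may be largely rejected by another.

Here the shared file would bypass the correction that Canu's later stages normally rely on. If they rejected it, Canu would appear the worse assembler for reasons of our own making, and the best available assembly might never be built.

With noisy PacBio reads from genomes of this size, CONSENT in place of Canu's correction can lower NGA50 by a factor of roughly 13 to 30, and real data can lose a third of their assembled length, although miniasm copes. Canu's stricter overlap and trimming filters are probably responsible. Nanopore errors differ, so for this project the failure is a suspicion that needs testing.

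I would choose separate pipelines, with Canu receiving raw reads. For miniasm I would compare raw assembly plus polishing against correction first, which can itself reduce contiguity. I would assess contiguity, misassemblies and base accuracy, and set total length and length in contigs over 50 kb against 105 Mb. Before adopting the shortcut for later strains, I would require it to match full Canu on this complete, real read set, since small or simulated benchmarks can mask the loss and even reverse the assemblers' ranking.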